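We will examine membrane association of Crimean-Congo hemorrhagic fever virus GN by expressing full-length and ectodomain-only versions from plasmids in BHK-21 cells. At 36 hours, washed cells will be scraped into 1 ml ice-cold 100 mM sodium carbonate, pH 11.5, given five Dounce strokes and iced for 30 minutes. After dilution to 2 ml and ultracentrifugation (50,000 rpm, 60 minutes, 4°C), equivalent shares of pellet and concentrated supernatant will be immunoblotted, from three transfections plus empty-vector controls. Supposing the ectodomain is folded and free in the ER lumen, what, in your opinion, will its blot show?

Let's follow the ectodomain into the tube. We are supposing it is folded and free in the ER lumen, so only the surrounding membrane holds it in. Carbonate at pH 11.5 opens microsomes into sheets, releasing their contents and stripping peripheral proteins. Proteins spanning the bilayer stay with the sheets, which our spin will pellet.

Could the ectodomain come down anyway, trapped or aggregated? Five Dounce strokes would break cells poorly in isotonic buffer, but here the alkali does most of the work, and 30 minutes is ample. To reverse the result, about half the protein would have to stay enclosed or become insoluble. High pH may unfold it, but also gives it a net negative charge that discourages aggregation. Some could be caught in released DNA or liquid left on the pellet, but we would expect that to be a minor share. The usual source of heavy aggregation, misfolding in the cell, is excluded by our premise.

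Next we ask whether the two lanes are really comparable. Only the supernatant is concentrated, so losses at that step do not cancel when we load equivalent shares, and they inflate the apparent pellet fraction. Yet if 90% were released and we lost half of it, the supernatant band would still be over four times stronger. That affects a quoted percentage without changing the reading. An input lane would show recovery, and probing for PDI and calnexin would confirm the separation.

So we expect the ectodomain mainly in the supernatant, as a band smaller than full-length GN, with little or none in the pellet. Full-length GN should be mainly in the pellet, and both bands should be absent from the empty-vector lanes. A faint ectodomain band in the pellet would not by itself indicate membrane association.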